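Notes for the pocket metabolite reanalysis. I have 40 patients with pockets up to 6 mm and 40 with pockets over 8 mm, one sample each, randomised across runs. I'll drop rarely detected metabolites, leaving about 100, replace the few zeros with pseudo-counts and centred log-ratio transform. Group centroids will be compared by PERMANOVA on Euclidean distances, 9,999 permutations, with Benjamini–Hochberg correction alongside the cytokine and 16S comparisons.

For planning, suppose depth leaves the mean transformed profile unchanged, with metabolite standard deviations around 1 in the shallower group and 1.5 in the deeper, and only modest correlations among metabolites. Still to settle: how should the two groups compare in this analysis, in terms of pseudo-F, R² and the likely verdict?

Imagine we end up reporting a shift in average composition that isn't there, although run order and the multiple-testing correction looked fine. Working backwards, the suspect is the permutation step. It treats samples as exchangeable, yet our groups have variances of 1 and 2.25. Could that spread masquerade as a centroid difference?

We can check with the mean squares. For each metabolite, the expected within-group mean square is the average variance, 1.625. The difference between group means has variance 1/40 + 2.25/40, and multiplying by 20 gives an expected between-group mean square of 1.625 too. They match because the groups are equal in size, and shuffling labels gives nearly the same distribution. We would need unequal groups, especially a smaller and more variable one, for serious inflation. With 40 in each, the false-positive rate stays near 5%.

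Could a few metabolites dominate instead? With about 100 of similar spread, modest correlations and few pseudo-counts, that is unlikely. The correlations widen the distribution of pseudo-F somewhat, but permuting whole samples preserves them.

So we expect pseudo-F near 1, roughly 0.7 to 1.4, on 1 and 78 degrees of freedom, and R² near 1/79, or 1.3%. The likely verdict is no significant centroid difference, roughly 95% of the time before correction and at least as often afterwards. The deeper group will form a cloud about 1.5 times as wide around the same centre, which a dispersion test such as PERMDISP should readily detect as a separate finding.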